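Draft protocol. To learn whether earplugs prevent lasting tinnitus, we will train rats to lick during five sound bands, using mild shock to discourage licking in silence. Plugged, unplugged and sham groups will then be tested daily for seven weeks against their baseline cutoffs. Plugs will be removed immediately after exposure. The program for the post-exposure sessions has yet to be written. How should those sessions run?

Comments. Muffled test sounds are no concern, because the plugs come out beforehand. The open issue is how a trained inhibition will be maintained over so many measurements. Left unenforced, it weakens as animals discover that responding is harmless.

If you omit shock, protected rats and shams will cross their cutoffs, making good earplugs look useless. Retain the training schedule, which keeps controls suppressed yet is light enough for tinnitus-like licking to persist.

1. Find each rat's lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA.
2. In final training, punish at most half of silent licks, sparing the first two seconds, with limits of two shocks per preceding band and ten per session.
3. Set cutoffs at the upper limit of four stable sessions on that schedule.
4. Keep the schedule and current unchanged in all three groups for all seven weeks, checking that shams stay within their cutoffs.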